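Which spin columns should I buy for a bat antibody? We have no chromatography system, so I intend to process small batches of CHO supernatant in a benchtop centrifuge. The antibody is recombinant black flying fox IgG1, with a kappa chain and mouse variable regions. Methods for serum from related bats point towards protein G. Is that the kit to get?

Get protein A. Serum IgG from these bats can favour G, but your recombinant IgG1 purifies on both, and the protein A product does at least as well in an antigen ELISA. My bet is that both work because the Fc has kept most of human IgG1's contact residues. A spin column uses the same binding chemistry, so just allow enough contact time and keep the unbound fraction. With another unusual species, compare recovery on one small column of each before dismissing either. For this antibody, order the A kit.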